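Can a tag be trusted to leave its protein alone? In fission yeast, a fluorescent tag on the wall-building enzyme Bgs1 partly corrects the division defects of cells missing a ring anchor, possibly by making the enzyme more stable or active. Normal cells, having nothing to correct, conceal this effect.

Likewise, some proteins that bacteria inject into host cells are delivered efficiently with a reporter enzyme at only one of their ends. At the other, the reporter possibly hides a signal or upsets folding, although plenty of protein is made.

In both, an addition changes function while routine checks look reassuring.

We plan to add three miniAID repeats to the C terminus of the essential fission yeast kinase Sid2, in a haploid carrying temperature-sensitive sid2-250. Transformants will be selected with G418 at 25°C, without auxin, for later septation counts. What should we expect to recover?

The degron corresponds to the reporter, and the mutation, like the missing anchor, could expose an otherwise hidden effect. Here it might harm rather than rescue, leaving no correct clones.

That is only a suspicion, but budding yeast supports it. Tagging the related dbf2-2 in dbf20Δ cells is lethal with one or three repeats, even uninduced. Introducing the dominant downstream bypass CDC14-TAB6-1 first keeps the three-repeat strain alive, while galactose plus auxin still stops it.

For Sid2, tag the mutant copy in a heterozygous diploid and dissect tetrads. If tagged spores die, don't count on a shorter tag. First introduce a known suppressor that leaves your septation measurement informative.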